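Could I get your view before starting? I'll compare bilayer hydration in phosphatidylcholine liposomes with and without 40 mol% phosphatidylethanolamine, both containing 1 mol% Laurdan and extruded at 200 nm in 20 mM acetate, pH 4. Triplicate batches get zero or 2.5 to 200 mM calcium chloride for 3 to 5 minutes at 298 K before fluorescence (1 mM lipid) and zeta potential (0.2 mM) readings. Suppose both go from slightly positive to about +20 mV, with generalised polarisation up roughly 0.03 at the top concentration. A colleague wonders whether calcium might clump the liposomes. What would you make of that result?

If I imagine this result misleading me despite tidy triplicates, clumping is the first hidden step I would examine, since neither reading measures size. Calcium readily bridges anionic vesicles, but these are zwitterionic, start slightly positive and become more so. I wouldn't rely on +20 mV alone, because 200 mM calcium chloride screens charge within roughly 0.4 nm. However, phosphatidylcholine also has strong hydration repulsion and remains the majority lipid in both preparations. To shift Laurdan by 0.03, aggregation would need to create extensive dehydrated contacts or substantial turbidity within five minutes. Loose association would barely change the probe's surroundings, so I think this explanation is unlikely.

Working further back, I notice that the zero-calcium sample doesn't control for adding salt outside preformed vesicles. The top concentration imposes roughly 0.5 osmolar, so they will deflate quickly. Fluid vesicles accommodate that mostly by changing shape, with little change in area per lipid. It could contribute to a small polarisation rise, so I would describe that rise as the effect of added calcium chloride. It would not explain the increasing positive potential, though, and screening alone would push that towards zero. Calcium is evidently binding, and modest tightening of the interface is the expected consequence.

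I would read the result as weak calcium association with both membranes, accompanied by slight dehydration or tighter packing at the highest concentration. Including 40 mol% phosphatidylethanolamine makes no evident difference to that response, although the starting polarisation values may differ and are what you should compare for baseline hydration. I would go ahead as planned. A size reading on the zeta instrument, if it offers one, would answer your colleague directly, and I would expect it to show no substantial aggregation.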